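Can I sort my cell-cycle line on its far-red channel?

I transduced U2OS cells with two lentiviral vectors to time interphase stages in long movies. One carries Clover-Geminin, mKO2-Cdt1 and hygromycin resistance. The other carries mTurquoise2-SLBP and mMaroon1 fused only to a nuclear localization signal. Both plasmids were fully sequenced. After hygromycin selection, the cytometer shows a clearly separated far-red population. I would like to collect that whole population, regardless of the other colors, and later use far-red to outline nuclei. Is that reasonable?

Most people would sort on the color that stays on throughout the cycle, and here that is the right choice.

It becomes risky with the original FUCCI-4 SLBP vector, whose constant marker is H1-Maroon1. Stable lentiviral expression of that linker histone fusion can slow U2OS growth, on limited evidence, so it is best deleted before packaging. Your mMaroon1 carries only a localization signal. There is no histone fusion to remove, and you can keep the line you have.

Gate live single cells, set the far-red threshold using untransduced U2OS, and collect the positive population. Hygromycin has already selected for one vector, and this sort selects for the other. Because you are ignoring the oscillating colors, you also avoid favoring the cells brightest for Cdt1 and SLBP, which have often stopped cycling.

Expand the cells and freeze early stocks. As with any new reporter line, compare growth with the parent and confirm in a pilot movie that the three phase reporters oscillate. Then segment on far-red as planned.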